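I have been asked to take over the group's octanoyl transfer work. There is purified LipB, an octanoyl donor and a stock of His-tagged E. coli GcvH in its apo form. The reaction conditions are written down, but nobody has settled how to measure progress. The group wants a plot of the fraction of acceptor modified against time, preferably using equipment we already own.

Data like these come from withdrawing aliquots, stopping the enzyme and separating the two forms of acceptor in each sample. Every GcvH molecule either carries the octanoyl group or lacks it, so what I need is a separation.

The difference is just 126 Da in about 16 kDa, which tempts me to dismiss SDS-PAGE. That would assume mobility follows mass, a poor assumption for a small acidic protein that binds SDS weakly. Octanoyl-GcvH actually travels visibly ahead of apo-GcvH on a 12% SDS gel, although the reason is unsettled. A 12% native gel would give me a less distinct pair.

So I will put each aliquot straight into SDS loading buffer, to 1×, and keep it at −20 °C. Before using those samples, I will mix apo protein with endpoint product and adjust the load and run time until I see two bands. Apo and no-enzyme lanes will mark the starting position. My plot will show lower / (upper + lower), leaving out LipB. The shift is established only qualitatively, so I must calibrate against known mixtures.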